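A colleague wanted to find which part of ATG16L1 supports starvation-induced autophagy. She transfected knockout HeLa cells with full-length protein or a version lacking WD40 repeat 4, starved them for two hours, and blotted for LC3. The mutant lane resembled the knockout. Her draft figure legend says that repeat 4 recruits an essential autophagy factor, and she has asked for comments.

That legend would credit repeat 4 with a specific job when deleting any repeat is expected to give the same blank lane. An incomplete propeller essentially shuts down canonical lipidation and can prevent FIP200 binding with the binding site still present. Misfolding or obstruction might explain this, but neither is established.

Her most useful addition is a construct lacking the entire WD40 domain. She should compare stable, expression-matched lines alongside the knockout at 0, 1, 3, 6 and 12 hours of starvation, subtracting normalized LC3-II without bafilomycin from that with it. If the larger deletion works better, interference by the remnant becomes the leading explanation. Co-immunoprecipitating FIP200, WIPI2 and ATG5 before and after starvation would help, since losing either of the first two while keeping ATG5 suggests faulty recruitment.

She should not assume that the new control is normal, either. It may respond hours late and degrade little protein at rest, which requires a separate pulse-chase in untreated cells. Some labs find domain removal nearly harmless, so she needs to establish its behavior in her own lines.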